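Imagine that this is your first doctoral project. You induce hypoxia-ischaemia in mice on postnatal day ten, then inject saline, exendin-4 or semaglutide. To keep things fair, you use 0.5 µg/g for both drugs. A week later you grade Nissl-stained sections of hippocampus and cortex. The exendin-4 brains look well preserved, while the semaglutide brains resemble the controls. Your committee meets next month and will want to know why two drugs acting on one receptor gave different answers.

Most of you will suggest that semaglutide never reached the brain. But a section shows only the balance of benefit and harm, and equal doses can do unequal harm. In injured pups, semaglutide can lower blood glucose within half an hour and hold it down for a day or more, at a dose where exendin-4 does not. A brain short of fuel suffers more damage, and some pups die.

So pick up a glucometer. Sample every arm before injection and at 30 minutes, 2 hours and 24 hours. Use injured pups, because healthy animals may falsely reassure you. Count the deaths too. If glucose drops, give 2 mg/g by mouth, confirm recovery, and try a single semaglutide injection of 0.25 µg/g. Run saline and both doses with and without glucose, checking temperature because cooling also protects.

Why so many arms? The evidence for this explanation is thin, and changing two things together cannot establish it. If the original dose plus glucose beats saline plus glucose, you have grounds to tell your committee that hypoglycaemia hid the benefit.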